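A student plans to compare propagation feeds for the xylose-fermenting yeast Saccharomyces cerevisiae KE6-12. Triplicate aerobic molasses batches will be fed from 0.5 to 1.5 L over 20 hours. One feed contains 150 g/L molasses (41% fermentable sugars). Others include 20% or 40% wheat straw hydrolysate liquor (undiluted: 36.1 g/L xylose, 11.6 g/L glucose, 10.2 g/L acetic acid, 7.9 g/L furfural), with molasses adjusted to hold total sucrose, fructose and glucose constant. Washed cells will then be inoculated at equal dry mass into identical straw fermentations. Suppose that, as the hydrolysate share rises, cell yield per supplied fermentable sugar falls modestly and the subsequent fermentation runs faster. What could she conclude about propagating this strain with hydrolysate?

I notice that the feeds are matched for sucrose, fructose and glucose, but this strain also uses xylose. The 20% and 40% feeds add about 7 and 14 g/L xylose to roughly 62 g/L of matched sugars, or 12% and 23% extra. That doesn't cancel between groups, so could it produce her results?

If her yield denominator excludes xylose, growth on it would raise the apparent yield, so the observed fall would understate the cost. If it includes xylose, incomplete or less efficient use could explain a modest fall without any toxicity. Either way, she gets less biomass per sugar supplied as she has defined it. Stating the denominator and measuring residual xylose would clarify why.

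Xylose exposure might also prepare the cells for faster fermentation, alongside adaptation to furfural and acetic acid. That would matter if she claimed inhibitor adaptation specifically, but xylose is part of the hydrolysate whose overall effect she is testing. Washing and inoculating equal dry masses rule out appreciable sugar carryover or simply adding more yeast.

Finally, the hydrolysate displaces some molasses and its nutrients. At most this is about 11 of 150 g/L, which seems too small to drive the pattern.

I think she can conclude that, over this range, propagation with hydrolysate trades a modest loss of cell yield for an inoculum that ferments this straw material faster per gram. Attributing the benefit to inhibitors would need a xylose-matched molasses feed, but the practical conclusion stands without it.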